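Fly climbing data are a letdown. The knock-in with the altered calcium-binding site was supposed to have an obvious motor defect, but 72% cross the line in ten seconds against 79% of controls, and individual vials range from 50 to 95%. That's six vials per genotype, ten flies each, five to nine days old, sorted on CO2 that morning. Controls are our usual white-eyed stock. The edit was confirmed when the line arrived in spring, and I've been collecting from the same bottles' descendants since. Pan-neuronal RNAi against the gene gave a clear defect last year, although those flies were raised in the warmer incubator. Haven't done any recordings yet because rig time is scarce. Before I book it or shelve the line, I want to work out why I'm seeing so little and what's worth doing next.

Don't shelve it yet. With six vials and that spread, you can't distinguish a modest defect from none, although a severe one looks unlikely if the flies are still mutant.

- The assay is probably too noisy and easy. Same-day CO2 impairs climbing, so allow 48 hours of recovery. Test 15 to 20 vials per genotype, single sex and closely age matched, blind and at a fixed time. Film three trials and average height at four seconds per vial.
- The stock may have changed through contamination or loss of an unfixed allele. Sequence about ten individuals first and check for balancers, since heterozygotes could hide a recessive defect. Rederive it if mixed.
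- Your controls may climb poorly, as white mutants can. Use the parental background with matched eye color, or backcross for five or six generations.
- The allele may really be mild. RNAi reduces the whole protein, and warmth strengthens GAL4 activity, so it is a weak predictor here. Try the allele over a deficiency, at 29°C and at three weeks old, with matched controls.

Once the genotype is confirmed and you've repeated the assay, book a short recording pilot even if climbing stays normal. Synapses have enough reserve to conceal substantial transmission defects, which low external calcium often exposes.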